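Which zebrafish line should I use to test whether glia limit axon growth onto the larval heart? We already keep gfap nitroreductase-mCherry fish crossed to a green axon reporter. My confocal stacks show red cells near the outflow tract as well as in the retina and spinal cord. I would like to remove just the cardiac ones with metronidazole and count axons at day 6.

Your current line may suffice, because delivery can provide the selectivity. Immersion exposes every labeled population, whereas caudal vein injection can deplete heart cells without detectable retinal loss. Dilution arithmetic does not rule this out, since the bolus reaches the heart before dispersing. Neither does barrier permeability, since entry need not mean a lethal dose. Inject drug or vehicle during days 3 to 5, compare heart and retinal mCherry on day 6, and lower the dose if both fade. Sparing is only lightly documented, so check your spinal cords as well.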